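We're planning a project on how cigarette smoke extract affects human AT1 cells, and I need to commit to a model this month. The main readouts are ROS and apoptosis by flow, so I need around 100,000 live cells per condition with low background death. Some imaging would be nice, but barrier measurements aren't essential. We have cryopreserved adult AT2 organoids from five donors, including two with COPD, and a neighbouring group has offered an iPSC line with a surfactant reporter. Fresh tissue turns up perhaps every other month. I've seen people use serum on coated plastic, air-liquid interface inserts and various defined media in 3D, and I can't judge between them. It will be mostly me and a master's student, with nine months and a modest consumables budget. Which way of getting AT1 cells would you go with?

I'd expand your adult AT2 organoids in 3D, then differentiate them as monolayers on coated plastic. Monolayers give even smoke exposure, easy imaging and a short harvest, whereas digesting AT1 organoids can cause enough death to swamp an apoptosis readout. You also keep your five donors, although two with COPD will only support an exploratory comparison.

1. Dissociate early-passage organoids and seed about 50,000 to 100,000 cells per square centimetre on thin Matrigel or laminin in 12-well plates. Use expansion medium, with 10 µM Y-27632 for the first day or two.
2. Once they are nearly confluent, remove CHIR, the growth factors and any TGF-beta or p38 inhibitors, and add 10 µM LATS-IN-1 for five to seven days.
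3. Confirm that AGER and caveolin-1 rise and SFTPC falls, and check KRT17 for transitional cells.
4. Expose to fresh extract, piloting roughly 1 to 10%, in medium without serum, N-acetylcysteine or antioxidant supplements. Wash out the LATS inhibitor beforehand, since YAP affects survival, and check that the markers hold. Measure ROS at one to four hours and apoptosis at about 24 hours.
5. Harvest with Accutase or TrypLE and include the floating cells. Budget two or three wells per condition until you know the yield.

Medium with 10% human serum is a cheap, simple fallback, so compare it on two donors in the first month. Look for your 100,000 live cells with untreated viability above about 85%. If detachment still causes too much death, image ROS and caspase 3/7 in the wells.

Air-liquid interface is worth its cost mainly for whole smoke or barrier work, and 3D for questions about architecture. If you do need live cells from domes, add the LATS inhibitor to complete expansion medium, since combining it with withdrawal can leave adult organoids unhealthy and very hard to dissociate. That gives a mix of AT2 and largely transitional AT1-like cells and can still need 30 minutes of digestion, so check AGER gating and background death first. The iPSC line suits gene editing but could take months to establish. I'd save fresh tissue for confirming a key result.

Smoke extract is autofluorescent, so include unstained treated cells at each dose, and standardise batches by absorbance at 320 nm.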